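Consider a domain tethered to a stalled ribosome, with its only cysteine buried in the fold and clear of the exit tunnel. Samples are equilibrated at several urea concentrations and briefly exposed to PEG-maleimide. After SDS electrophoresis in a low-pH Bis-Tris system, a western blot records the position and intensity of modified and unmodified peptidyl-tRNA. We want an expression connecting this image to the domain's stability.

Each band contributes a position and an intensity, and these have different origins.

Position reflects both protein and tRNA. One might expect SDS to make it constant, yet earlier exposure to intermediate urea can speed the conjugate up. The mechanism is unsettled, and the evidence covers only one protein system. If the tRNA is responsible, removing it must remove the variation. Therefore, run an unlabelled series with and without RNase A digestion after incubation. Level free chains beneath a dipping conjugate establish tRNA dependence, so the dip cannot be taken as cleavage or unfolding. Uneven digests call for checks on digestion, proteolysis and the gel.

Intensity counts molecules, provided that detection is linear and each box follows its resolved band. Stationary boxes would turn movement into apparent signal loss.

With labelled signal L and unlabelled signal U, define f = L/(L + U). Two-state unfolding gives K = exp[m([urea] − C)/RT], so f = a + bK/(1 + K), with baseline a, amplitude b and midpoint C. Fit below about 3 M to avoid ribosome dissociation, borrowing the denaturant dependence m from the isolated domain. Stability then equals mC.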